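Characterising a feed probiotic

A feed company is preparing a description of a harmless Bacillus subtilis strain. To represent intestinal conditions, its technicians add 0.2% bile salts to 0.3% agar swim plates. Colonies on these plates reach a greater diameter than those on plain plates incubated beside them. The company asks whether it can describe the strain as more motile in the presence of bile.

Diameter alone cannot support that description. Bile salts can weaken soft agar at concentrations as low as 0.1%, easing the passage of swimmers. The evidence is only qualitative, so test your preparation by comparing how far beads sink in uninoculated plates.

To give both groups the same gel, culture them with or without bile, wash gently at mid-log phase, and transfer straight to identical bile-free plates. Read these early. Equal diameters may mean that the cells recovered, so base the description chiefly on microscopy of cells still swimming in their respective broths.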